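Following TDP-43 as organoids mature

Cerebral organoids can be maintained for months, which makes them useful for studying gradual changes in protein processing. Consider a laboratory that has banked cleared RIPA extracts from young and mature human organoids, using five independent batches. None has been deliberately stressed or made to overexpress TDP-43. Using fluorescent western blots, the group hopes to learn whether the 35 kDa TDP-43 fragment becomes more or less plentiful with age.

An antibody that recognises a protein well does not necessarily reveal its rare cleavage products. The popular polyclonal Proteintech 10782-2-AP was raised against a region overlapping this fragment, yet it can leave basal amounts undetected. Twofold differences may then pass unnoticed on an apparently excellent blot. The first choice is therefore the monoclonal Abcam ab57105.

Its advantage is unexplained, reports from different laboratories conflict, and organoids may behave differently. Compare the two antibodies on spare extract, looking for a fragment band with room to fall by more than half before it meets background.

Resolve the samples on a 4–12% gel and wet-transfer them to PVDF. Apply ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. Image the parent band gently and the fragment more strongly, measuring each without saturation or overlap. After local background subtraction, divide both by the loading control and also divide fragment by full-length, expressing all three relative to young organoids. Concordant fragment ratios support an age-related change, although only in the soluble pool.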